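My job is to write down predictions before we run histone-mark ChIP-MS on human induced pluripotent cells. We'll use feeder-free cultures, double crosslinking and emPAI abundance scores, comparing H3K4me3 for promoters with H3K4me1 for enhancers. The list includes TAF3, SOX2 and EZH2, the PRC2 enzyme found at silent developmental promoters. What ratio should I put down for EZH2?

We're letting each label stand for one category. Labels are often shared more widely than their names imply, and then one category absorbs members of another. In the mouse abdominal cavity, apparent dendritic cells carry the "macrophage marker" CD115, so they swell the macrophage count.

What else carries our enhancer label? The wide flanks of silent promoters can have about as little H3K4me3 as H3K4me1, and EZH2 spreads over them. In mouse embryonic stem cells, PRC2 ends up slightly on the H3K4me1 side. For human cells I can only suspect the same false enhancer call.

The pulldowns will sample EZH2's whole territory, regardless of how its peaks are annotated. I'll predict an H3K4me3/H3K4me1 ratio near one, perhaps just below, and flag all PRC1 and PRC2 subunits now as unreliable. To settle it for our line, I'll correlate binned EZH2 ChIP-seq signal with each mark and inspect entire bound regions, including several kilobases of flank.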